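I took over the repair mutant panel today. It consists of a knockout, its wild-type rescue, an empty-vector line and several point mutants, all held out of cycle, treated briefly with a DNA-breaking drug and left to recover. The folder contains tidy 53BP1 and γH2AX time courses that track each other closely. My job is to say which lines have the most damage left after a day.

Sorting the last column is tempting, but it assumes that every mutant flags its breaks equally well. If one stops displaying foci while its DNA is still broken, I will put it at the wrong end of the table. The matching curves are little comfort, since one pathway drives both.

So I need neutral comets across the panel, and the apparently healed lines are the ones I can least afford to skip. I think of comets as insensitive, but that only limits what a negative means. A persistent tail would still tell me something the images missed.

I will find a dose with distinct, unsaturated tails, then collect untreated, washout and 24-hour cells with vehicle partners and parallel coverslips. With apoptotic comets logged separately, I will take treated minus vehicle mean tail moment in three independent runs. The 24-hour difference sets the order, ties included, and dividing by the washout difference gives the share remaining.

I don't know how common misleading clearance is. Any conflict gets checked by premature chromosome condensation and fragment counting.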